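Dear colleague,

Protein simulators compare force fields, their models of atomic interactions, to learn which best reproduces real structures. Rerunning one protein can give small error bars and an apparent winner. But variation between proteins can exceed the gap between force fields, and those reruns contain none of it. More effort spent inside one case makes an answer look firmer without testing whether it survives outside that case. Your thesis schedule brought this to mind.

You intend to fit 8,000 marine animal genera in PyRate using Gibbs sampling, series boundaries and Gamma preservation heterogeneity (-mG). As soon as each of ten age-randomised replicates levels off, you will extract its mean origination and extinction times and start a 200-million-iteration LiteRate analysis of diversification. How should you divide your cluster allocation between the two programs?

In this schedule, each run certifies itself. A level trace is like those reruns of one protein: it describes the territory visited and omits the rest. You could accept the times too confidently and spend most of your allocation analysing unreliable inputs. The simulator can combine many proteins, because their differences are real. Combining stuck chains would merely disguise their disagreement as uncertainty in fossil ages.

At your scale, Gibbs sampling with -mG can give apparently converged replicates with widely different preservation rates. Poor mixing is the likely cause, and waiting it out may be unaffordable. Take out -mG, and say in the thesis that preservation differences among lineages are ignored.

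Budget first for ten runs of 10 million iterations, with extensions until all effective sample sizes exceed 200. Add a small comparison with Metropolis-Hastings, which should agree almost exactly. Then schedule a pause to overlay the replicates' preservation rates. Only once they agree should you extract times with -ginput and give LiteRate the remainder.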